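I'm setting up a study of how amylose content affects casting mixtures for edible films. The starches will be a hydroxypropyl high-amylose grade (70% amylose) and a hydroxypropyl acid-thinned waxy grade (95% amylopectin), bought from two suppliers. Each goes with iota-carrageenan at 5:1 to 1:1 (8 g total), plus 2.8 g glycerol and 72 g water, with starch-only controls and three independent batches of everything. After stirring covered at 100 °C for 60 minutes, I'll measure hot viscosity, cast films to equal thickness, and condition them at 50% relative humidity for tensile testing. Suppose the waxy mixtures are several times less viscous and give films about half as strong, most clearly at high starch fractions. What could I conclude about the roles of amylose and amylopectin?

I'll follow each starch from the supplier, because the two have different histories before I weigh them. Both have been hydroxypropylated, perhaps to different degrees, but only the waxy grade is described as acid-thinned. That treatment cuts glycosidic bonds specifically to lower paste viscosity. What reaches the beaker is therefore fragmented amylopectin, with its original enormous molecular size left behind at the factory.

Could that alone give a several-fold viscosity difference? Easily. Acid thinning can lower hot viscosity by an order of magnitude or more, whereas intact waxy starch usually gives a thicker hot paste than high-amylose starch. Even the direction of the result could come from the thinning.

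During cooking, the waxy fragments should dissolve readily. Some high-amylose starch could remain as swollen granule remnants, although hydroxypropylation makes an hour at 100 °C reasonably effective. Residual acid could also cleave the carrageenan, but commercial thinned starches are normally neutralised, so I'd check the pH and expect this to be minor.

On drying, most of the water leaves while the polymers and glycerol stay. Amylose can form a strengthening network, so it plausibly contributes to the stronger films. But shortened chains entangle less and could also account for a halving of strength. Either cause would show most clearly at high starch fractions and persist in the starch-only controls, and independent batches would simply reproduce it.

I could conclude that this thinned waxy product gives less viscous mixtures and weaker films than this high-amylose product, but I couldn't assign either difference to amylose versus amylopectin. The viscosity gap most likely reflects acid thinning, while the strength gap probably mixes both causes. To isolate composition, I'd use unthinned waxy and high-amylose starches of the same botanical source with matched hydroxypropyl substitution, check their size distributions, and keep the thinned grade as a third arm.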